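When two different molecules end up in the same place in a separation, we usually see only the one we came for. Today's reading offers two examples.

In polyploid plants, primers spanning an insertion site are supposed to detect the intact allele. With both copies interrupted, they can amplify an equally long stretch of a related locus, so the plant appears to retain an intact copy. Sequencing the band exposes the substitution.

In bacteria, a large circular plasmid enters a pulsed-field gel after a nuclease opens it, and may settle exactly where a linear plasmid runs. The count comes out one short until sequencing and specific probes distinguish them.

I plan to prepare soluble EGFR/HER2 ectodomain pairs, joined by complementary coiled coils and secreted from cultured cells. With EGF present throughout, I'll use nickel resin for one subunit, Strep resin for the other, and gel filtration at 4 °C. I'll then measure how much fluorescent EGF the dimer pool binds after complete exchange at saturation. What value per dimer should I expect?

My first thought is one, since HER2 doesn't bind EGF. But that treats an elution position as an identity, just as those bands were treated. My counterpart of the related locus or second plasmid is the similarly sized EGFR homodimer, which holds two EGFs. An equal mixture would give 1.5, and I might invent an extra site on the heterodimer.

With membrane-spanning constructs, coils and double affinity purification followed by sizing can leave about that mixture. The evidence is limited and the route unknown, so I can't predict the proportion for soluble fragments.

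I'll therefore measure the molar EGFR:HER2 ratio, R, by quantitative mass spectrometry before interpreting binding. If these are the only species, the heterodimer fraction is f = 2/(R + 1), and I expect 2 − f ligands per dimer. Replacing EGFR's dimerization arm disrupts homodimers while sparing HER2 association, so I'll try that variant too, checking whether R approaches one as it should.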